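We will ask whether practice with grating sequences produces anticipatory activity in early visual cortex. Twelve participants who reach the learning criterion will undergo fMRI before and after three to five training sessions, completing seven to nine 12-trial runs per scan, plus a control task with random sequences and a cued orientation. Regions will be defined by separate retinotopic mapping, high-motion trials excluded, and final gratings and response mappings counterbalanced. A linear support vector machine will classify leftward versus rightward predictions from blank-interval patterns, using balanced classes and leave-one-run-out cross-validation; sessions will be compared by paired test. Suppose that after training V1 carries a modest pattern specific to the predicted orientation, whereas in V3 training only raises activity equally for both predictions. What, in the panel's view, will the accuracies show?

The panel expects V1 accuracy to rise from about 50% before training to modestly above chance afterwards, while V3 remains near 50% in both sessions.

A linear classifier needs a reproducible difference between the two classes. The orientation-specific pattern in V1 supplies one. An equal increase for both predictions in V3 shifts the classes together without separating them, so it would appear in mean signal but would not improve decoding.

We considered whether many voxels and only 84–108 trials could yield spurious accuracy. The classifier can certainly fit noise in its training runs, but that noise will not systematically predict labels in a held-out run. Classes are balanced and regions are defined independently, so expected accuracy without information remains 50%. Individual scores will scatter by roughly five percentage points or somewhat more, shrinking to about two in the mean of twelve participants. Overfitting is more likely to weaken real decoding than to create a consistent training gain.

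The paired comparison is appropriate, with significance in V1 depending on the size and consistency of the gain. The design should distinguish orientation-specific anticipation from a general rise in activity.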